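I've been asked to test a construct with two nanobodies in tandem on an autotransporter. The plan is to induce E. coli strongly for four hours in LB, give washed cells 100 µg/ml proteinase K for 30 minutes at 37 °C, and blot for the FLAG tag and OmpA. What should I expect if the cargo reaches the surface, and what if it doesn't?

My first answer assumes that the treatment removes only what I'm aiming at. But harsh steps tend to take other unprotected things too, and their absence then passes for biology. Unfolding a protein in urea to help it into mitochondria can actually reduce import when its targeting sequence is strong, probably because useful partners from the extract are stripped off as well.

My unintended casualty would be fusion stuck in the periplasm. Bulky folded cargo, strongly induced, may unsettle the envelope enough to admit protease. So I could see a weaker FLAG band and steady OmpA in either case, and credit the construct with display it lacks.

The particular thing to know is that OmpA can be roughly 90% preserved, possibly thanks to its anchoring, when nearly half of soluble periplasmic SurA is gone. I'll add SurA to the blot, using these same induced cells, since empty-vector cells can't reveal damage from the fusion. Internal cargo should fall roughly in step with SurA, even if that means halving. Displayed, digestible cargo should fall clearly further. I'll credit only that excess, and confirm it by staining unpermeabilized cells.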